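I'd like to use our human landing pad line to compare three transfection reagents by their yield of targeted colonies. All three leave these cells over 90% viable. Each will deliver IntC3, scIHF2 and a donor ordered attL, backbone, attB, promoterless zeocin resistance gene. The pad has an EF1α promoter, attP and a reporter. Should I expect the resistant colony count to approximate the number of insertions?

Unequal toxicity is the obvious objection, but your viability figures largely answer it. What concerns me is that you are counting one product as a proxy for a reaction that can yield several. Such a count reflects which branch the enzyme takes as well as how often it acts, and an enzyme's natural habits may not survive engineering and a change of host.

Your marker lands beside EF1α if attB is used. If attL is used, the backbone separates the two, and a targeted cell may never become resistant. Expect to miss insertions, perhaps most of them, while some survivors may be random integrants near other promoters. All three reagents could look poor.

The available evidence, which is slim, says that IntC3 mainly recombines genomic attP with attL when attB is also on offer, and leaves the backbone in. No explanation is established. Your working map should therefore be EF1α, attP, backbone, attB, resistance gene, attL, reporter.

For this comparison, the simplest fix is to delete attL, since an attB-only donor recombines as intended. If you must keep it, add an independently driven marker and select on that. Then genotype colonies from each reagent across the promoter–backbone and cargo–reporter junctions, with parallel reactions for attB insertion and backbone-free insertion, and correct each count by the fraction confirmed.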